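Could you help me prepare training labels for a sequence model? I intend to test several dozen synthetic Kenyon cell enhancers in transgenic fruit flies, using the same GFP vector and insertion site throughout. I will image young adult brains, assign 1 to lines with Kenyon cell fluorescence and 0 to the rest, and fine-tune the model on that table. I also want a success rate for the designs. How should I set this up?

Give the table a third category, "unresolved", because your zeros need more evidence than darkness. In these screens, GFP-negative lines can also lack the Kenyon cell marker Dachshund, sometimes across most or all of the negatives. Such a line may carry a functional enhancer in a brain whose Kenyon cells are gone or altered, or an inactive enhancer in cells whose marker went undetected.

Stain every dark line for GFP, Dachshund, nuclei and Fas2, together with a positive line and the insertion-site stock. Image right through the Kenyon cell clusters. Check that other neurons in each brain show Dachshund, and repeat the stain when they do not.

Assign 1 for Kenyon cell GFP, and 0 for no GFP in normal, marker-positive cells. Lines specifically lacking both signals in that region are unresolved, and your first follow-up is to try an outcross or an independent transformant.

For a conservative success rate, divide active lines by all lines tested, unresolved ones included. For training, mask the unresolved lines and fit only the supported ones and zeros.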